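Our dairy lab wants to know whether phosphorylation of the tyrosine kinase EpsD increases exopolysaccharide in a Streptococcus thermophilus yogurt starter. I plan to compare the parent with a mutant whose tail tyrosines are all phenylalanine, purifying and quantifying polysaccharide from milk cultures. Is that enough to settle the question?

Your only test strain changes the tail itself. With VpsO, in a Vibrio cholerae strain, certain such changes lower polysaccharide while a dead kinase raises it, so they give the wrong direction. That is grounds to check EpsD, which may behave differently.

Leave the tyrosines in place and compare the parent, a Walker A lysine-to-alanine kinase, a deletion of the partner phosphatase, and both mutations together. Measure polysaccharide, EpsD protein and phosphotyrosine, confirming that the double mutant loses phosphorylation. Make those three additional strains and let them decide the direction.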